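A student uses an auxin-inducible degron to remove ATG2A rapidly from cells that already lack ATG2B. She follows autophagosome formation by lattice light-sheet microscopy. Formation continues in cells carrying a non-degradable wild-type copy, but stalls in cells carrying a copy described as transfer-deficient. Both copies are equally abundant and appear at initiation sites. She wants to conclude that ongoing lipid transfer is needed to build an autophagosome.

Question 1. Do rapid depletion and live imaging establish her conclusion?

Answer. They do not. Rapid depletion limits adaptation, but the replacement protein could lack tethering as well as transfer. A fluorescent spot shows arrival at one membrane without proving capture of another.

Question 2. What should she measure next?

Answer. Unless comparable tethering data exist for this mutant, she should purify both proteins and quantify fluorescent liposomes captured by membranes on beads. She needs several concentrations to avoid saturation, plus a protein-free control. She should also measure dequenching with the same lipids, vesicle sizes and partners. Dequenching alone is ambiguous, because fewer contacts also mean less transfer.

Question 3. What can she then claim?

Answer. Normal tethering with lost transfer supports her conclusion. With reduced or unmeasured tethering, she can say only that the residues serve a function beyond targeting, which could be either activity. She should not assume the outcome, since the tethering defects reported for such mutants come from a single unquantified observation outside cells.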